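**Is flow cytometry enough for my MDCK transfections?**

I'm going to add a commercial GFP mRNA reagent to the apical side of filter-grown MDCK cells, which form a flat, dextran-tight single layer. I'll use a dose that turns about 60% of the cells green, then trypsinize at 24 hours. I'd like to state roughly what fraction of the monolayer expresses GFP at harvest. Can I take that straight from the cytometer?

**Best answer**

Your expected 60% is what settles this, and the answer is yes.

A bulk count can mislead when positives are so scarce that a few cells lying on the epithelium could account for them. That arises in primary tonsil cultures exposed apically to B cells carrying Epstein-Barr virus, despite a good barrier. There you need confocal side views to place each positive, plus controls to judge whether those on top were already there or were expelled after infection.

In a flat single layer with more than half the cells green, positives vastly outnumber any strays on the surface. Even if every stray were green, your answer would barely move, regardless of how it got there. You are also asking about expression at harvest, so cells shed earlier do not belong in the count.

Rinse, dissociate thoroughly and gate on live single cells. Set the GFP threshold with an untreated filter, and keep dextran as your test of the seal. Then report GFP-positive cells as a percentage of live singlets across replicate filters.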